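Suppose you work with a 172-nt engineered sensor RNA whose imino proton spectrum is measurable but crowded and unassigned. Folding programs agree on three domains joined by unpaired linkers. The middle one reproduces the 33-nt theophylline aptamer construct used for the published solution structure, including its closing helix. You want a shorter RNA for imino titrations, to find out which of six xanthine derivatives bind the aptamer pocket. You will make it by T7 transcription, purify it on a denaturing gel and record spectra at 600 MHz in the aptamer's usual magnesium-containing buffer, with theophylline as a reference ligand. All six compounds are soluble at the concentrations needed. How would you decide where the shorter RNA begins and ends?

The middle domain already reproduces a 33-nt aptamer of known structure, closing helix included, and unpaired linkers separate it from its neighbours. Since you are asking about binding in that pocket, we need to see whether anything argues against cutting at the ends of that helix.

The folding programs could be wrong about the linkers, or miss contacts between domains. That would matter for explaining how the whole sensor switches, but this aptamer folds and binds by itself. Fraying is also a small worry, because we keep its complete stem. Adding linker residues would mainly offer new ways to mispair.

Transcription has its own effects on the ends. T7 polymerase prefers to start with guanosine, which the standard construct accommodates, and it often adds a nucleotide or two at the far end. Those would sit away from the pocket, and a denaturing gel can largely resolve them at this length.

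The gel, in turn, unfolds the RNA and leaves urea, EDTA and acrylamide fragments behind. Their signals lie outside the imino region, and routine buffer exchange removes the EDTA that would otherwise take up magnesium needed for binding. Magnesium can promote cleavage on heating, and concentrated hairpins can pair as dimers, but ordinary dilute refolding, with magnesium added after cooling, limits both. None of this calls for different ends.

The xanthines may contribute their own exchangeable proton signals, so one new peak would be weak evidence. You will be looking for the broader pattern of RNA changes that theophylline produces, and solubility is already settled.

I would make exactly the 33-nt construct, beginning and ending at its established closing helix. As the one check, titrate theophylline first and confirm that sharp bound-state imino signals appear in slow exchange and saturate near one equivalent. I am very confident in these boundaries, and would go on to the six derivatives without assigning or mapping the full sensor.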